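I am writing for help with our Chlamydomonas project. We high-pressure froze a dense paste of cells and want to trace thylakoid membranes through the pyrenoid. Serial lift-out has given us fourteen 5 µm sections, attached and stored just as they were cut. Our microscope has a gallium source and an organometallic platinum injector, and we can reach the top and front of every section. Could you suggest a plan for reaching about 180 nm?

What matters most is getting platinum onto the tops before you polish the fronts. Otherwise, top-surface roughness seems to be carried down each face regardless of how low you set the current. The later coating is then discontinuous, and the lamellae develop bands of uneven thickness.

1. Cap the tops for approximately 20 seconds, holding the grid at right angles to the injector.
2. With the beam normal to the grid, polish each front through its cap at 30 kV and 1 nA.
3. Look for grooves, and suspect an inadequate cap if you find any.
4. Tilt to a milling angle near 10° and coat the fronts for approximately 60 seconds.
5. Mill to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA and 500 nm at 0.1 nA.
6. Finish at 50 pA, overtilting by 0.4–0.8°.

Results vary among laboratories and may not carry over to algae. Tune the times on an expendable section, and check in the cryo-TEM that its platinum rim is continuous.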